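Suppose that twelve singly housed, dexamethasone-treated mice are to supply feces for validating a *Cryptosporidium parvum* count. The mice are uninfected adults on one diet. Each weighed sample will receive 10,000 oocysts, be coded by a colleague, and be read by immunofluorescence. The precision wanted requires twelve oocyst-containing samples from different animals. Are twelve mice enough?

A reader's expectations can bias microscopy, but the coding conceals which sample is which.

A less obvious issue is that the animals live alone, and living conditions can alter the process being measured. In immunosuppressed mice inoculated with *C. parvum*, single housing can cut the proportion shedding from about 95% to under 60%, for unknown reasons. Twelve such mice might supply only seven positive samples.

That loss, however, requires an infection for housing to weaken. Here the oocysts come from a pipette, after the feces have left the animal, so every sample contains them however its donor lives.

Twelve mice are enough. Keep the housing as planned, spike one sample per mouse, and calculate recovery against the number added.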